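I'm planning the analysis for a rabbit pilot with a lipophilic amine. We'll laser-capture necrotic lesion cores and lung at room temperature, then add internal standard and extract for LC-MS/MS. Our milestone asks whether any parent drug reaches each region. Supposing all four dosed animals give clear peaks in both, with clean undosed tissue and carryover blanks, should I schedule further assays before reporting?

Your samples do a good deal of waiting before the standard arrives, and whatever vanishes in such a gap goes unrecorded. Microdissection can shortchange lesions far more than lung, probably through instability or incomplete extraction, and that may well happen to your drug.

It would change your answer only if the answer rested on amounts, rankings or a failure to detect. You are asking about presence, and losing drug cannot produce a peak. However poor the recovery, a clear detection stands.

You need no further assays for this milestone. Apply your usual retention-time and ion-ratio criteria, show the blanks, and report the number of animals with drug detected in each region.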